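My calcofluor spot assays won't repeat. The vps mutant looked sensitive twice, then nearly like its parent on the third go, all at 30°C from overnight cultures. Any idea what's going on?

My best bet is variation in the effective dye dose, because a modestly sensitive mutant can look normal after a small drop. Calcofluor deteriorates in light and precipitates at low pH. Use fresh stock, add it to agar at about 55°C, buffer to pH 6 with 50 mM MES, and keep the plates dark and only a few days old.

Next comes the inoculum. Overnight cultures vary in growth phase, and dense spots mask sensitivity. Regrow both strains for four to five hours, match them at an OD600 of 0.1 to 0.2, and spot tenfold dilutions. Less likely, the third culture came from a suppressor or the wrong colony, so restreak from the freezer.

You can separate these in one experiment. Spot three fresh mutant colonies, the third run's isolate if you have it, and the parent on 0, 10, 25, 50 and 100 µg/mL, using both overnight and log cultures. Include a known sensitive strain such as gas1Δ, and photograph at two and three days. A narrow sensitive range points to dose, a difference between cultures points to growth phase, and one resistant isolate points to the strain.

If the difference stays marginal, try 37°C with a matching dye-free control, or check it on Congo red.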